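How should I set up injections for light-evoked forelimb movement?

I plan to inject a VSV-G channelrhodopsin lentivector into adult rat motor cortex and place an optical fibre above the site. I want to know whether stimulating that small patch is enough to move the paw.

Co-inject 4 U of bovine testicular hyaluronidase (Type I-S) with the vector, in 2 µL total. Vector alone reaches about a third of nearby neurons, so a motionless paw could just mean too few responded. The enzyme brings that to about half without enlarging the transduced patch. Don't increase it, since 20 U adds little and 40 U visibly damages neurons.

Long-term safety remains an open question, so compare labelling, neuron survival and unstimulated forelimb use against vector-only animals. Keep the enzyme if labelling improves usefully and the other two hold steady.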